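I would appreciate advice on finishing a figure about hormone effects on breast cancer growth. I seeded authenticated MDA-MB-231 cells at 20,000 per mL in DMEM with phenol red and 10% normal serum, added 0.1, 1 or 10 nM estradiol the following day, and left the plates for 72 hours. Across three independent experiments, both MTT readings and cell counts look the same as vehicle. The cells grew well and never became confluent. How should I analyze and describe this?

Breast cancer cells condition their medium, and in estrogen receptor-positive lines the accumulated factors can hide a growth response to estradiol. With MCF-7, for example, a flat result would justify sparse seeding and a complete change of medium and treatment each day. MDA-MB-231 cells, however, lack estrogen receptor alpha. They have no growth response through that receptor for old medium to hide, so your result is expected and your protocol can stand.

For each experiment, average the replicate wells and calculate (treated − blank)/(vehicle − blank) at every dose. Divide treated cell counts by vehicle counts in the same way, without a blank. Plot the three independent ratios per dose, with their geometric mean and a 95% confidence interval calculated on the log scale. Use the intervals to show how large an effect you can exclude, since a nonsignificant test alone does not establish equivalence.

State that estradiol at 0.1 to 10 nM produced no detectable growth change over 72 hours in ordinary serum, consistent with the line's receptor status. You need not repeat the work with daily changes.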